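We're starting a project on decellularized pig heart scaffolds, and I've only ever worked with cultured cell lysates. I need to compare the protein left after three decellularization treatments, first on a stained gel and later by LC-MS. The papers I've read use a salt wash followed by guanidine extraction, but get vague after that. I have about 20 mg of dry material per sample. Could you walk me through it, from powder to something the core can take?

Extract equal weights, say 5 mg, in 0.5 mL cold 0.5 M NaCl, 10 mM Tris pH 7.5 with protease inhibitors for 4 hours. Spin at 16,000 × g for 15 minutes, save the supernatant, and shake the pellet for 48 hours in 0.25 mL 4 M guanidine, 50 mM acetate pH 5.8. Spin again and keep the pellet, which holds most of the collagen.

Add nine volumes of ethanol to aliquots of both extracts, leave overnight at −20 °C, spin, wash with 90% ethanol and briefly air-dry. Dissolve one aliquot in Laemmli buffer and run a 4–12% Tris-glycine gel, loading by starting weight to preserve treatment differences.

Guanidine precipitates SDS, but protein-rich extracts can still run without cleanup. Dilute all to 3 M guanidine, boil with a quarter volume of 5× Laemmli buffer and load. Run at 80 V until precipitate forms and the dye enters the stacking gel, switch off, flush the wells, replace the running buffer and continue. Recovery is uncertain, so check against a precipitated aliquot.

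Give the core matching ethanol precipitates and the washed insoluble pellet for digestion, ideally three scaffolds per treatment. Mention any decellularization detergents, and request hydroxyproline in the search.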